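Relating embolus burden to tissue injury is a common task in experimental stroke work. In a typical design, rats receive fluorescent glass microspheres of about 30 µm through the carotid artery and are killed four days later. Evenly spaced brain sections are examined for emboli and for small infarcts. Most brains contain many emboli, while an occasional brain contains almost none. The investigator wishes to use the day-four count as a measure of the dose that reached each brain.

A late count represents delivery provided that the particle lasts until the tissue is collected. This condition can fail with small fibrin clots, which may vanish from the vessels and parenchyma of a rat brain within a day. Such clots must be counted in the first hours, alongside durable beads that verify the injection. Glass is unaffected by fibrinolysis, so the day-four count can be used as intended, with no additional tracer or earlier collection.

Count every sphere in the sampled sections, whether inside or outside a vessel, using a rule that prevents the same sphere from being counted twice. Divide by the fraction of tissue sampled to estimate the total. If every tenth section is examined, for example, multiply the count by ten. Measure infarct burden in the same series and plot it against the estimated total, with one point per rat.

After confirming that spheres are not being dislodged during sectioning, read a nearly empty brain as a poor injection. Apply an exclusion threshold chosen in advance, and report how many animals it removes.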